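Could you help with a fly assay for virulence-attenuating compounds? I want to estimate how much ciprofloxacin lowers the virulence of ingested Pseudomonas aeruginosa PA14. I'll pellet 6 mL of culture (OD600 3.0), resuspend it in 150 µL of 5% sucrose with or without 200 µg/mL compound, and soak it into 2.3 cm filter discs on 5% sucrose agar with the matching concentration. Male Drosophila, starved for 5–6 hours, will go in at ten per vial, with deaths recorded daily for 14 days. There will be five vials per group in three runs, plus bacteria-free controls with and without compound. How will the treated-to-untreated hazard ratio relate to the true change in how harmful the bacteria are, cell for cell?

A hazard ratio can reflect harm per cell only if both groups of flies swallow comparable numbers of living bacteria. The question is therefore what happens to a PA14 cell between resuspension and ingestion.

In the treated suspension, it meets 200 µg/mL ciprofloxacin, roughly a thousand times a typical inhibitory concentration for this strain. Within minutes, the drug enters and traps gyrase on DNA, and lethal chromosome damage follows over minutes to hours. The agar contains the same concentration, so diffusion offers no escape. Exposure continues while the discs are prepared, while the flies feed and inside the gut, since the flies swallow the drug too. An untreated cell, meanwhile, remains able to colonise and multiply.

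Density and starvation could offer some protection. The fortyfold concentration gives an OD600 of about 120, or roughly 10¹¹ cells per mL, and non-growing cells in sucrose are killed more slowly. However, there are still millions of drug molecules per cell, with a much larger reservoir in the agar, and fluoroquinolones retain activity against non-growing Pseudomonas. Even a tenfold fall in viable dose would confound the comparison, and a loss of several orders of magnitude over the first days is plausible. Tolerant survivors would be unable to multiply while exposed. The bacteria-free controls reveal drug toxicity to flies but cannot detect any of this.

The hazard ratio will probably be far below one, with treated survival approaching that of uninfected controls, and it will greatly overstate any reduction in harm per cell. The same result would appear if per-cell virulence were unchanged, because the assay is mainly measuring antibacterial action. Ciprofloxacin at this dose is useful as an antibiotic control. Estimating attenuation requires a subinhibitory concentration, with viable counts from discs and flies over time confirming comparable exposure in both groups.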